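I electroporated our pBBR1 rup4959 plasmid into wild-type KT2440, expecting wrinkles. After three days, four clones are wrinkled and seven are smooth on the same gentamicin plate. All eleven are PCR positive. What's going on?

Most likely the smooth clones carry damaged plasmids. pBBR1 with rup4959 can rearrange when electroporated into P. putida, so remake the strain by triparental mating and score about 50 exconjugants, which should wrinkle uniformly. High c-di-GMP is costly, so escapers are favoured, and a rearrangement or point mutation outside your amplicon leaves them resistant and PCR positive. How often this happens is unclear, so check your clones too.

Restreak all eleven and spot them at equal density on gentamicin Congo red agar beside an empty vector control, since crowding can delay wrinkling. If the difference holds, miniprep two smooth clones and one wrinkled, and compare digests with the original. Then transform E. coli and mate each into fresh KT2440.

- If smoothness follows the plasmid, the construct is damaged. Get whole-plasmid sequencing of the recovered plasmids and your prep, in case it was already mixed in E. coli, then use a verified single colony as donor.
- If plasmid from smooth clones gives wrinkles, those clones probably have chromosomal suppressors, for example in matrix genes. Grow new recipients from a single colony off the freezer stock.
- If you recover no plasmid, the PCR may have detected leftover DNA on the transformation plate. Repeat it after restreaking.

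Freeze the four wrinkled clones now, verify their plasmids before use and keep passaging short. Sample the clumps and wall growth from broth, since taking only the suspended cells enriches for smooth ones. If escape keeps happening after mating, put rup4959 under a tight inducible promoter, such as the rhamnose system, and induce only on assay plates.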